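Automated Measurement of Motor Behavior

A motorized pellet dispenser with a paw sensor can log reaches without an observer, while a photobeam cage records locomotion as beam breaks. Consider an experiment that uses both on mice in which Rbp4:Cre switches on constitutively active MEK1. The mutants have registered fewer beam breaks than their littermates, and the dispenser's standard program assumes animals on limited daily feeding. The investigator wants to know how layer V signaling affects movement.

Whatever the instrument, the design must allow for this driver's activity in liver. The mutants develop enlarged livers and can sicken and die on rations that preserve 90% of body weight. Give both genotypes free access to chow except for 2-4 hours before testing, and program a single 5-minute session per day. Inspect body condition daily, suspending fasts and seeking veterinary advice at any decline.

Fewer beam breaks indicate lower spontaneous activity, for which liver disease is a plausible but untested explanation. Assigning the difference to layer V requires a manipulation confined to the brain.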